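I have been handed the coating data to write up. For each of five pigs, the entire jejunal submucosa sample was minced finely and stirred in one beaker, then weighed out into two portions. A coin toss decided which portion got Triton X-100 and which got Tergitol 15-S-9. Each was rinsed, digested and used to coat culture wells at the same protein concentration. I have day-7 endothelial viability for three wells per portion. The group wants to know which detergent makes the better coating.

My first question is whether the two detergents started with the same material. With intact strips I would have doubts, because a cut along the gut can put smooth submucosa in one bath and wrinkled submucosa in the other. That can affect endothelial survival more than the detergent does. Here, though, each animal's tissue was minced and mixed before it was divided. Both portions came from one mixture, so neither detergent is tied to a side of the sheet.

I can therefore treat this as a standard paired experiment. I will average the three wells for each portion, take Tergitol minus Triton for each pig, and calculate the mean and standard deviation of those five values. The 95% interval extends 2.776 standard errors either side of the mean, with the standard error equal to the standard deviation divided by √5. The wells are technical repeats and do not increase my sample size.

I will show all five pairs in the figure and interpret the difference as the detergent's effect on this coating.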